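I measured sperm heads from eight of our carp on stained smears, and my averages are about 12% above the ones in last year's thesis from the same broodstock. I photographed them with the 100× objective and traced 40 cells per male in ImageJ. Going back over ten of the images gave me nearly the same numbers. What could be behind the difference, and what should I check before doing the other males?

My best bet is the scale calibration, either yours or last year's. Getting the same numbers twice shows that your tracing is repeatable, but a wrong scale would repeat too. Photograph a stage micrometer with the same objective, camera adapter and image resolution, and check it against your ImageJ setting. If length and width are both up 12% and area about 25%, scale is especially likely, and you can correct your existing numbers without retracing.

Next comes slide preparation. Fixative, stain and drying can each shift head size by this much, so compare your method with the thesis, including whether it used wet preparations or electron microscopy, which usually gives smaller heads.

The third candidate is where you draw the edge. On a carp head about 2 µm across, tracing just 0.12 µm further out all round gives you 12%. Including the midpiece would mainly inflate length.

The quickest way to separate these is to measure some of last year's material. If you get larger numbers from their images using their scale, it's tracing. If their slides match the thesis on your microscope, it's preparation or a real difference between years, which I'd consider last.

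If nothing survives and your calibration holds, carry on with one written protocol and report the offset. Save a micrometer image with each session.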